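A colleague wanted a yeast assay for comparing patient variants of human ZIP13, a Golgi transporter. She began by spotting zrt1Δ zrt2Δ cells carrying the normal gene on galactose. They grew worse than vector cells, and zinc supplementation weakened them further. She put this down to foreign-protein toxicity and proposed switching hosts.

The assay deserves another plate before she abandons it. ZIP13 could be overloading the cytosol with Golgi zinc, despite the host's uptake defect. Her supplement cannot settle this, because it might simply be a second stress. She should respot both strains on galactose with and without cell-permeable TPEN, using 20 µM, or less if vector growth suffers. Improvement in the ZIP13 strain itself would fit zinc transport, since chelation should not cure general toxicity. Evidence across ZIPs is thin, so she should include a transport-dead mutant.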